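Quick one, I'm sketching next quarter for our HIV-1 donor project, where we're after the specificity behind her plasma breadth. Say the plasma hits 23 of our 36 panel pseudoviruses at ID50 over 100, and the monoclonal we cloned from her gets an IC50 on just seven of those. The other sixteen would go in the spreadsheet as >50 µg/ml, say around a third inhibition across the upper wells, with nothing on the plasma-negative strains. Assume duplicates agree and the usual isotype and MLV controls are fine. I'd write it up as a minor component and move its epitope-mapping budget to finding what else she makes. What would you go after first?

The natural reading is that an antibody neutralizing seven of 23 plasma-sensitive viruses explains little of the breadth. Yet an entry of >50 µg/ml only means that inhibition never reached half. This antibody has some effect on all 23 strains the plasma neutralizes and none on the 13 it misses, which would be a remarkable coincidence for an unrelated minor component.

Noise is unlikely with agreeing duplicates. Toxicity or nonspecific inhibition should also appear against MLV or the plasma-negative strains. The 23 could simply be easier to neutralize, so that any weak antibody tracks the plasma, but that would predict varied curves still rising at the top concentration. Roughly a third inhibition across several upper wells looks more like a plateau.

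A plateau suggests that the antibody recognizes these envelopes but neutralizes only a fraction of the virions. Even a clonal pseudovirus stock varies in glycan occupancy, glycan processing and trimer conformation, and antibodies that depend on those features can level off well below complete neutralization. Somatic relatives that tolerate the variation could neutralize the same strains fully. The cloned antibody may thus be a restricted member of the very lineage responsible for her breadth. That is the likelier reading, although the pattern alone does not prove it.

The first target should be this antibody's own epitope and lineage, so keep the mapping budget and hold off on calling it minor. Map it using glycan and epitope mutants of the sensitive strains, testing the plasma alongside to see whether both lose activity with the same changes, and use the result to recover clonal relatives from her B cells. A search for a separate specificity becomes worthwhile if the plasma is unaffected by mutations that abolish the monoclonal's activity.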